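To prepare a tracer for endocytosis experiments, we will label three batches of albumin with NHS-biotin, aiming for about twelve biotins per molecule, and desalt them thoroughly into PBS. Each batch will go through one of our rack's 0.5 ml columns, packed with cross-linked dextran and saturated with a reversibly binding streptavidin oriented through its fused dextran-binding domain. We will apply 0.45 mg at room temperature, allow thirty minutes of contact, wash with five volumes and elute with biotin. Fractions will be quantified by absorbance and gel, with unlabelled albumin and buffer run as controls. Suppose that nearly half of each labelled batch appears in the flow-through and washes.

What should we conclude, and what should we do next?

It is tempting to conclude that half the albumin escaped labelling, but that fits poorly with an average near twelve biotins. Random labelling at that level leaves almost no molecules bare, and even an average of three would leave only about five percent. The reaction would have to fall below one biotin per molecule, or be badly mixed, in all three batches. Spoiled reagent could do that, so it remains possible, but it is not the first explanation.

Residual free biotin could block the column, although thorough desalting makes this unlikely. Thirty minutes should be adequate contact, and reversible binding should not release much of a protein able to hold on through several biotins. Streptavidin shed from the dextran could inflate the absorbance, but would appear as a separate band on the gel. The unlabelled control tests nonspecific sticking and says nothing about how much labelled protein the bed can hold.

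That amount is what has not been established. The 0.45 mg load is about 7 nmol of albumin carrying some 80 nmol of biotin. Saturating the dextran with streptavidin does not guarantee enough accessible sites, particularly if binding is concentrated near the bead surfaces and each albumin occupies or covers several. Identical columns that fill at roughly 0.25 mg would give just this repeatable loss. In that case a much smaller load should bind almost completely, whereas a truly unlabelled fraction would pass through however little was applied.

The likeliest reading is therefore column overload, and the batches should not be relabelled or discarded on this evidence. Apply about 0.1 mg of the saved flow-through to a fresh column under the same conditions. If most of it binds and elutes with biotin, purify the rest in loads of about 0.15 mg or on a bed three times larger. Only if it passes through again does the labelling become the suspect.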